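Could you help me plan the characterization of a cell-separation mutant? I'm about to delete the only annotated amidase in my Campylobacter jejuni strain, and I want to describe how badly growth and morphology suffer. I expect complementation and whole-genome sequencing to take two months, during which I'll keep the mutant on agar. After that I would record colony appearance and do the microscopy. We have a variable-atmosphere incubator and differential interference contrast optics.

Move the phenotyping to the start. In strain 81-176, an amiA deletion initially grows very poorly, makes tacky colonies and forms some very long chains. With restreaking, growth picks up, texture returns to normal and the longest chains vanish, while sequencing finds no suppressor. The basis is what is visible on plates and in micrographs, with no counts behind it. For a different strain, take neither change nor constancy for granted. Either way, two months of transfers would leave you unable to say how severe your mutant was at first.

1. Pick several independent transformants, including tiny colonies. Call the selection plate passage zero and number every transfer.

2. Try freezing some of each immediately. It is the sensible way to attempt to save early material, although retention of the phenotype after thawing has not been tested.

3. At the lowest passage that gives enough cells, plate the isolates and wild type on Mueller-Hinton agar at 38°C under 6% oxygen and 12% carbon dioxide. Stay with plates, because the 81-176 mutant does not grow in broth.

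4. After 24 hours, record growth and texture. Mount cells on a 1% agar slab and image them by differential interference contrast. Include the clumps, since choosing only tidy fields risks missing long chains.

5. Passage each isolate five times and repeat at the same plate age. Compare growth, texture and longest chains separately. In 81-176, expect only partial recovery, with short chains and loss of motility persisting.

6. Add the complemented strain under the same conditions once it exists. It will tie the defects to the gene, but it cannot tell you their starting severity, so don't wait for it.

7. Before using a working culture for another trait, compare it with your minimally passaged material, and use it for traits that match.

In the paper, describe the deletion's severity from step 4, and place the step 5 descendants in the same figure with both passage numbers marked.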